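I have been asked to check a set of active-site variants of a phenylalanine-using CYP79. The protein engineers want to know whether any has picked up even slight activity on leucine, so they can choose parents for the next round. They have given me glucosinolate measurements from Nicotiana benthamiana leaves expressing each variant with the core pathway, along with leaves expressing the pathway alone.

I am looking for small amounts of 2-methylpropyl glucosinolate, which pathway-only leaves sometimes make too. Can I just deduct that? Only if it survives adding a CYP79, and an active one can wipe it out. A variant that merely matches the control might be making every bit of its product, and I would discard exactly what they want.

So I need another infiltration that includes CYP79A2 as an active enzyme that does not use leucine, with the same genes and strain doses throughout. I will list raw concentrations beside both controls and the detection limits. Suppression is thinly documented, so comparing those controls is my own check on it. Sluggish variants may suppress less, which rules out deducting the CYP79A2 value instead.

With variant mean M and pathway-only mean B, I can credit between max(0, M − B) and M, ignoring sampling error and assuming host production has not risen. Variants significantly above B go forward. Ties stay undecided until I assay oxime formation in microsomes with leucine alone. I also want both core pathways tried before ranking, because leucine-derived yield can differ severalfold between them.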